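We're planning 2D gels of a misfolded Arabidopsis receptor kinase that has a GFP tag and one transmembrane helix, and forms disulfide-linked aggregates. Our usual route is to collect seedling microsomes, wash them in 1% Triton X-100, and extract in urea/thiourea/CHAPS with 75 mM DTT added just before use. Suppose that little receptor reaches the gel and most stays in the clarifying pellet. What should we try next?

Most people would blame incomplete reduction, but that much fresh DTT in a strong denaturant should be ample. I would look earlier, where a membrane-bound aggregate is stripped of its membrane with nothing present to unfold it. Under those conditions aggregates can coalesce, probably because greasy stretches formerly buried in lipid bind each other instead. A step meant for cleaning then makes the material harder to dissolve.

Your wash could be uncovering the receptor's helix in just this way. You would lose the target in the last spin, and might abandon it as inherently unsuitable for focusing.

With yeast membranes, Triton washing can produce enlarged aggregates that withstand urea/thiourea/CHAPS/DTT, although untreated ones dissolve. The evidence is narrow and doesn't cover plants, so make your next experiment a test of it. Divide fresh microsomes in two, give half your usual wash, and leave half unwashed. Put each directly into 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. Spin at 16,000 × g for 45 minutes at 20°C, boil the pellets in 4% SDS with DTT, and immunoblot matching proportions of all four fractions.

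If the wash is responsible, the unwashed half should have a much larger share of its signal in the supernatant. In that case, keep every future rinse free of detergent, and use any Triton-treated leftovers for reducing SDS-PAGE.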